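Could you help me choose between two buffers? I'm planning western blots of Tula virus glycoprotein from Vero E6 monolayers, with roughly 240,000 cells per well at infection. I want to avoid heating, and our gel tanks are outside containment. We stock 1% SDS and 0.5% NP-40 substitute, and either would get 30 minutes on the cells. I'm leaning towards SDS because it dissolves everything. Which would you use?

Hantavirus-infected monolayers can still contain live virus after 30 minutes in unheated 1% SDS, whereas 0.5% NP-40 substitute leaves none detectable in cultures like yours. The reason is unknown, but neither dissolving power nor success against free virus is a safe guide. Here is my plan.

1. Aspirate the medium and add 100 µl of the NP-40 substitute per well for 30 minutes at room temperature.
2. Working in containment, check that it extracts your glycoprotein, and decide on any additives.
3. Apply that final protocol to your most heavily infected sample in triplicate.
4. Reduce the detergent about 25,000-fold with two rounds of 100-kDa ultrafiltration. Give the retained material 7–9 days on about 240,000 fresh cells, test the supernatant by immuno-plaque assay, and passage negatives.
5. Confirm that virus grows from PBS-treated infected cells and from processed uninfected lysate given a small spike. Discard the protocol if any treated replicate is positive.

Go with NP-40 substitute, and take lysates to the gel tanks only after those conditions pass and your biosafety officer approves them.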